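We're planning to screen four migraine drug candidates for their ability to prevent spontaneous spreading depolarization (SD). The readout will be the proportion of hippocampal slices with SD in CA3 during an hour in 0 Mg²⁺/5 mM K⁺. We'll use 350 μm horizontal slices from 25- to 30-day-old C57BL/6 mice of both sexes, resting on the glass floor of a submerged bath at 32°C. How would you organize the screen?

First, replace that bath with a dual-flow chamber, so that solution runs under each slice as well as over it. With top-only flow, just a fifth or so of untreated slices develop SD, and an inactive compound could easily look protective in a small group. Dual flow raises that to about four fifths.

Keep your mice. Young male Sprague–Dawley rats are no substitute, since they give seizure-like activity but next to no SD even in the better chamber.

Randomize each animal's slices among vehicle and candidates, interleave the treatments, and perfuse at 5–7 mL/min. Record DC potentials for all sixty minutes, because there is usually a single SD and its timing is erratic. Have a blinded scorer look for a negative deflection of a few millivolts with slow recovery, then compare proportions, allowing for slices from the same mouse.

Will the new chamber guarantee SD in your controls? It won't, as roughly 20% will still go without, and your group sizes must allow for that. Install dual flow, confirm that most vehicle slices develop SD, and then start the compounds.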